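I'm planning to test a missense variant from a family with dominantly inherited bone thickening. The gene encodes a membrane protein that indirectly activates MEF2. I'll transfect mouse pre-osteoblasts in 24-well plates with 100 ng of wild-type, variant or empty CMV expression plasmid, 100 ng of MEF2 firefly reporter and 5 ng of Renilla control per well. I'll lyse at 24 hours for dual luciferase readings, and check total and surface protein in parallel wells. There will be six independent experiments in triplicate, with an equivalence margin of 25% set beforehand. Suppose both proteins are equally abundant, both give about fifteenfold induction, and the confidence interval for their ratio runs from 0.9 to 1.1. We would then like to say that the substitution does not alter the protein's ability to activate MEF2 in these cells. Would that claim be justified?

An interval of 0.9 to 1.1 from six independent experiments sits well inside your margin, so imprecision would not be the difficulty. Equal total and surface protein would exclude a change in activity disguised by a change in abundance. Fifteenfold induction would also show that both proteins work, making a complete loss of function very unlikely.

But would the light output change if one protein were twice as active? The signal passes through intermediate proteins and a finite supply of endogenous MEF2 before it reaches luciferase. A CMV plasmid at 100 ng per well can produce far more membrane protein than these cells normally carry, and once any downstream step is running at capacity, further activity goes unrecorded. Reading accumulated luciferase at 24 hours can also blur a difference in how quickly that limit was reached. Neither Renilla nor the empty vector tells you whether fifteenfold is the ceiling.

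Suppose the wild type reaches half its maximal response at 5 ng and the variant at 2.5 ng. On a simple saturation curve, 100 ng gives about 95% and 98% of maximum. Their ratio is about 1.03, so a twofold difference in potency would pass your equivalence test, and every repeat would agree. At 2 ng, the same proteins would give about 29% and 44%, a clear difference. This matters particularly because dominant bone thickening could well arise from a gain of function, which is just what a ceiling conceals best.

I cannot tell whether your assay is saturated, but it is plausible enough that the claim would not yet be justified. You could say only that the two gave equivalent reporter output at this dose and time. I would titrate both plasmids from about 0.3 to 100 ng, holding total DNA constant with empty vector, and repeat your protein measurements at doses where the response is still climbing. If the ratio stays within your margin there, at matched surface abundance, you will have good grounds for the statement you want to make.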